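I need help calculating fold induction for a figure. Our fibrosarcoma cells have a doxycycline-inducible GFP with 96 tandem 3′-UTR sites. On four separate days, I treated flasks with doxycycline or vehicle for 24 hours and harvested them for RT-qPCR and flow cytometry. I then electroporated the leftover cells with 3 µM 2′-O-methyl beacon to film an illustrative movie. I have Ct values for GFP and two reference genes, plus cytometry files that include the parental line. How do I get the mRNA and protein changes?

The standard calculations are right for these data. A 3 µM load of this kind of beacon can raise reporter mRNA and protein in some lines, which matters when expression is measured in cells that have been living with the probe. You took your RNA and cytometry samples before any beacon was delivered, so it cannot have affected them.

1. Inspect the qPCR controls. No-template and no-reverse-transcriptase wells should be negative or far later than the samples. Confirm that the primer pairs amplify with efficiencies near 100% and that doxycycline does not shift the reference genes.

2. Average the technical replicates. For each sample, calculate ΔCt = GFP Ct − mean Ct of the two references.

3. Within each day, calculate ΔΔCt = doxycycline ΔCt − vehicle ΔCt. The mRNA fold change is 2^(−ΔΔCt). Use an efficiency-corrected ratio if the primer efficiencies differ appreciably.

4. Gate the cytometry files on intact single cells, using the same gates for both conditions. Make sure that the induced cells are on scale.

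5. Subtract the parental line's median GFP intensity from each sample's median, then divide the doxycycline value by that day's vehicle value. If the vehicle signal is barely above the parental signal, report the intensities themselves, since the ratio will be unstable. If only some cells respond, give the percentage positive and their intensity.

6. Treat the four days as your four replicates. For each assay, average the log2 fold changes and calculate the 95% confidence interval as mean ± 3.18 × SD/2. Raise 2 to the mean and to each limit to return to the fold scale.

7. Plot the individual days alongside those summaries, with mRNA and protein in separate panels. Their fold changes need not match, because the two accumulate and decay at different rates.

Present the movie as the illustration you intended, and give its loading conditions in the legend.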